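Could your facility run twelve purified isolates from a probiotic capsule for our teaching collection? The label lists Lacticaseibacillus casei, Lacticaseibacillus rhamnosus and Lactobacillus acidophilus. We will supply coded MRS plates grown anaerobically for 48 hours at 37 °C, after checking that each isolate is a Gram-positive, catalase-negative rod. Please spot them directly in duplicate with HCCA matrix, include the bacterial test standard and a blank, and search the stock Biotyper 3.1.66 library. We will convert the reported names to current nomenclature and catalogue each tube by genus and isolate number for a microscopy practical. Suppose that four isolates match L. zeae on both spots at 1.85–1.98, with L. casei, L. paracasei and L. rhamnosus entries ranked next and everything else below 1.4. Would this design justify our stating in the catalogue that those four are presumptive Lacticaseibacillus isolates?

Scores of 1.85–1.98 fall within the conventional Biotyper range for a probable genus, above 1.7 and below the 2.0 usually required for a species. Direct spotting of thick-walled Gram-positive rods often gives such scores because protein release is incomplete. The test standard checks calibration, the blank checks contamination, and agreement between duplicates makes a single poor spot an unlikely explanation.

The name L. zeae does not appear on the capsule label, but that is little cause for concern. It is a very close relative of L. casei, with many ribosomal proteins of identical or nearly identical mass, and the naming of reference strains in this group has changed repeatedly. An older library can therefore readily return L. zeae for an organism sold as L. casei. This would matter for a species catalogue or a challenge to the label. Here, however, L. zeae, L. casei, L. paracasei and L. rhamnosus all become Lacticaseibacillus in current nomenclature, so any reordering of the leading matches gives the same entry.

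Could the true organism belong to another genus? The obvious candidate is Lactobacillus acidophilus, which would also grow on MRS as a Gram-positive, catalase-negative rod. It is represented in the stock library, however, and everything outside the casei group scores below 1.4, at least 0.45 beneath the best match on a logarithmic scale. An organism missing from the library cannot be strictly excluded, but it would have to resemble four members of one genus, resemble nothing else, and come from a capsule labeled as containing that very genus. That is a remote possibility, adequately covered by the word presumptive.

Formic acid extraction might raise the scores, and sequencing suitable genes might resolve the species. Neither is likely to alter a genus label on a tube used for microscopy, so the extra work would buy the practical very little.

The design justifies the statement with good confidence. The isolates can be run as proposed and, given those results, the four catalogued as presumptive Lacticaseibacillus with their isolate numbers.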